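A frozen tube of virophage looks like a safe archive, but it may be useless. These small viruses depend on a giant virus of marine plankton, and some reportedly lose infectivity when frozen as free particles. Nobody knows how. Keepers freeze host cells carrying them instead.

Yeast membranes kept frozen still show enzyme activity. Yet their proton pump weakens in storage, and if the cells were also starved, the remaining signal may come almost entirely from other enzymes.

In both cases, a customary temperature step leaves the material present but its function diminished.

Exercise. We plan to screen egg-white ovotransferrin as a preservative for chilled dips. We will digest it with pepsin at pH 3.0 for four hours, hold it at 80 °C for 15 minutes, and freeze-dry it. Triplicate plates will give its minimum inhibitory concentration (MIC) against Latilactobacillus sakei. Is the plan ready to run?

Solution. Not yet, because every sample passes through a temperature extreme before its function is measured, and delicate components can fail unseen. The hot hold corresponds to the freezer, and antibacterial fragments to the virophage or pump. Any damage would raise the MIC in all three plates, so we might confidently discard a useful protein.

For ovotransferrin this is only a suspicion. With its relative lactoferrin, however, stopping pepsin by heat can leave the digest about twentyfold weaker than stopping it by pH, although the well-known fragment lactoferricin tolerates heat.

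Split the digest. Heat half, and stir 1 M NaOH into the rest until it holds at pH 8.0. Match final pH and salt, then divide the heated MIC by the unheated one. If independent digests give four or more, screen with the pH stop.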